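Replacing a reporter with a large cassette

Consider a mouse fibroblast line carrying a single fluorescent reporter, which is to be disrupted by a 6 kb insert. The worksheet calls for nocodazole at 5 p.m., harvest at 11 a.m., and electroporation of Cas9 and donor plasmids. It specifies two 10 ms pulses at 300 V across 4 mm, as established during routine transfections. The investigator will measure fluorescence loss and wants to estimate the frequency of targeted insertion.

The telling detail is that the voltage was established on untreated cells but will be applied after 18 hours of arrest. Nocodazole pretreatment sharply lowers pulse tolerance, possibly through microtubule loss or mitotic stress, and this combination may leave few cells to score.

Move the harvest to 8 a.m., giving 15 hours, and begin at 250 V. This reduces the field from 750 to 625 V/cm and should spare roughly four cells in five. Check by dividing next-day live counts by those from an equally seeded, arrested, unpulsed sample.

The arrest itself buys little extra knock-in. Consider omitting it and adding 7 µl of 2.5 mg/ml nocodazole to untreated cells in a final cuvette volume of 250 µl. Pulse as usual, plate without drug, and replace the medium after 15–18 hours. Apparent insertion may increase about fourfold.

That expectation rests on one reporter line, and other laboratories report mixed outcomes, so run a matched DMSO sample. Score at about ten days and sequence both junctions, since deletions also extinguish fluorescence.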